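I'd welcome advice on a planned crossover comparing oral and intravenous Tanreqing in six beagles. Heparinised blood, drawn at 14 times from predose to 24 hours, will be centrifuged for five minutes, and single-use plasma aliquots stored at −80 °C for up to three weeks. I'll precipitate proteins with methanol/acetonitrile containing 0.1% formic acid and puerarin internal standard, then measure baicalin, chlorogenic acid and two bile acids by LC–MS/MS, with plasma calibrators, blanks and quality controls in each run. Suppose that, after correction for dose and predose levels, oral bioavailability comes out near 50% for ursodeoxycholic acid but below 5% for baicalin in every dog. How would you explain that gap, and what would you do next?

The two compounds cross the gut wall very differently. Ursodeoxycholic acid is lipophilic enough to be absorbed passively once dissolved. Incomplete dissolution and first-pass hepatic uptake and conjugation then limit how much reaches the circulation, so 50% is reasonable. Baicalin is a polar glucuronide, ionised at intestinal pH and poorly permeable. Its absorption depends largely on gut bacteria releasing baicalein, which is then reconjugated in the intestine and liver, with much of the product exported into the lumen or bile.

Could baicalin simply have degraded in your samples? It can oxidise in plasma, but single-use aliquots held at −80 °C for three weeks give it limited opportunity. More decisively, bioavailability is a ratio, so a fractional loss shared by both arms cancels. To turn a true 50% into 5%, recovery would have to be tenfold worse in the oral samples from every dog, and nothing in this handling would do that.

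I would therefore attribute the gap to baicalin's poor permeability and extensive presystemic metabolism and efflux. Report each dog's bioavailability with geometric means and confidence intervals, and inspect the oral curves for late or second peaks consistent with bacterial hydrolysis and enterohepatic cycling. Next, measure baicalein and its other conjugates to learn how much of the dose circulates in other forms. If that is also small, improving absorption is the formulation priority.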